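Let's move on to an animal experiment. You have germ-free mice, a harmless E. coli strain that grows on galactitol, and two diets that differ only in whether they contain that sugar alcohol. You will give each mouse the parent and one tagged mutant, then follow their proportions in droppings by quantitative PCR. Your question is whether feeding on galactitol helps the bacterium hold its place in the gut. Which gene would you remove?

Many of you chose the transporter. But phosphotransferase systems can cover for one another, so that mutant might keep feeding, and you would wrongly dismiss galactitol. Choose the first dedicated enzyme without a likely stand-in. Here the candidate is GatD, galactitol-1-phosphate dehydrogenase. Before using any mice, confirm that the mutant cannot grow on galactitol alone over three days. Then ask separately whether adding galactitol slows it in broth, since trapped sugar phosphate can be harmful. If it does, losing in the gut could reflect sensitivity as well as hunger.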